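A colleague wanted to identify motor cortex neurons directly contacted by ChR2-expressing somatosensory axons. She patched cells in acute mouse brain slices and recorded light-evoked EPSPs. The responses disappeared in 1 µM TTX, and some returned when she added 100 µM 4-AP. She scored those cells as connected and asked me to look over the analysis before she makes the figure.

A hasty review would wrongly call these cells unconnected because TTX alone erased their EPSPs. Survival in TTX alone is the criterion in vivo, where about 20 mW of light sustains direct release under 1 mM topical TTX and makes 4-AP unnecessary. Her recordings came from acute slices, in which TTX ordinarily silences direct and indirect responses alike. Adding 4-AP restores release from illuminated terminals while relays stay blocked. Her concentrations and interpretation are standard for that preparation, so she should make the figure as planned.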